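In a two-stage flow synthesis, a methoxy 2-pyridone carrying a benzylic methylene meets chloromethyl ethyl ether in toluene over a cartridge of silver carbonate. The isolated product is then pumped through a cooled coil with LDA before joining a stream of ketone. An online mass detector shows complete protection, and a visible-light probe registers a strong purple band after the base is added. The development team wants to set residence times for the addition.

The usual approach is to trust silver to alkylate oxygen and then tune for the strongest anion colour, but both assumptions can fail here. Chloromethyl ethyl ether can react solely at nitrogen over silver carbonate, and non-polar solvents encourage the same outcome. The resulting isomer has the right mass and can give a purple anion that does not add to the ketone. Neither detector would reveal the problem.

Before varying flow rates, take the intermediate for carbon NMR. Its protecting-group methylene should resonate near 91 ppm if bound to oxygen, or around 71–78 ppm if bound to nitrogen.

In the latter case, remove the cartridge and change solvent. Trial the protection in batch at 0.3 M in dry DMF, with 2 equivalents of diisopropylethylamine and 3 of the chloromethyl ether, containing its carcinogenic vapour. Allow 3 hours at ambient temperature. Around four-fifths of the product may be O-ether, although experience is limited and crude NMR must confirm it. Purify that isomer after aqueous work-up, then set residence times by measuring the adduct itself.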